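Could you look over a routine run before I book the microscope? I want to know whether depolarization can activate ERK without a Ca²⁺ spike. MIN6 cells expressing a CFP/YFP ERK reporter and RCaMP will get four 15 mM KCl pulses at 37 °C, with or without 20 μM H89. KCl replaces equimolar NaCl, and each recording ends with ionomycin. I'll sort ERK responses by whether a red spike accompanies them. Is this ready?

Osmotic activation of ERK would be the usual objection, but your NaCl substitution takes care of that. My concern is that you will call an event absent under a treatment that may simply make it smaller. Every detector has a floor, and a signal pushed beneath it looks just like one that never occurred.

Here H89 may weaken Ca²⁺ entry, and RCaMP sets the floor. Any spike it misses would put an ERK response in your "no spike" group, manufacturing the very result you are looking for. Ionomycin won't warn you, because it shows only that a huge rise is visible.

In KCl-pulsed MIN6 cells, RCaMP can stay flat under this dose of H89 while spikes continue. The reason is probably affinity, since early RCaMPs have a Kd near 1 μM. So before booking, prepare sister dishes expressing RCaMP with YC-Nano50, whose Kd is about 50 nM. Leave out the ERK reporter, as YC-Nano50 also uses CFP and YFP. Give both sets identical pulses with and without H89, adding it before the first pulse and restoring it at every washout. Confirm that both indicators follow every untreated pulse. Then score spikes from the YC-Nano50 yellow/cyan ratio, counting reversible, pulse-locked rises larger than those from buffer-only exchanges. If only YC-Nano50 responds under H89, report that spikes persist in parallel cells, and don't classify the treated ERK responses as spike-free.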